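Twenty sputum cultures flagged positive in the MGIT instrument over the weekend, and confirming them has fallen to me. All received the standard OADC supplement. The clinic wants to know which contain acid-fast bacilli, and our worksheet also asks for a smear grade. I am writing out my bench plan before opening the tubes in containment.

Above all, I must follow heat fixation with UV-C. The broth's albumin is a poor glue when merely heated, so bacilli would rinse off and true positives could look empty. Irradiation makes it hold them. Once the dried smears have had 2 hours at 65°C, I will put them in the crosslinker, uncovered and facing the bulbs, for 10 minutes at about 3.5 mW/cm². Then I will stain them beside an uninoculated broth control, keeping full containment. Shielded duplicates will let me check retention and staining before reporting.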